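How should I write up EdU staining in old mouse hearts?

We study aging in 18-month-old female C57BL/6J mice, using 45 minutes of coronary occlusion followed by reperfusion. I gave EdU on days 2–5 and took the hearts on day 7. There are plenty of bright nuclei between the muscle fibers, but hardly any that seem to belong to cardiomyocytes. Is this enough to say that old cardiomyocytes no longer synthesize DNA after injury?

Not yet. Those bright cells prove delivery, but you have sampled only days 2–5. In young adult FVB/NJ males with permanent ligation, cardiomyocyte labeling is greatest at about days 12–15, and first-week injections miss around nine tenths of that level or more. Support for those dates is limited, and your age, sex, strain and injury all differ, so find your own peak.

Run separate cohorts through staggered four-day windows covering three weeks, with shams. Keep your dose and two-day harvest delay identical throughout.

From each heart, take five sections 500 µm apart, starting at the occlusion site. Identify cardiomyocyte nuclei by Tnnt2 intronic RNAscope, then develop the EdU. Calculate the EdU-positive percentage of probe-positive nuclei per mouse, keeping border and infarct separate.

Count generously. Even the young males' peak is only around 0.5% in the border and 2% in the infarct, and you need 25 positives for 20% counting error. If every window stays at sham level, report no detectable response over that period. Attributing that to age also requires young controls.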